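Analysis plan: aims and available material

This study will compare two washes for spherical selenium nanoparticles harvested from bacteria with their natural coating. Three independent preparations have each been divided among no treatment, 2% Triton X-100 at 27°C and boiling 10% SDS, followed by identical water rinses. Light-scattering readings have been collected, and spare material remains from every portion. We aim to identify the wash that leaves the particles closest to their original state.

The retained coating is lipid-rich, and its loss need not track aggregation. Triton strips less than boiling SDS but can aggregate particles more. After SDS, diameter may stay unchanged or rise with stripping, even within a strain, for unexplained reasons.

We will therefore analyze two separate outcomes. Loss of lipid, protein and carbohydrate will each be 1 − treated/untreated, using amounts per milligram of dry particles. Aggregation will be judged from diameter, polydispersity and several electron microscopy fields. Because laboratories disagree, we will test both washes against our matched controls.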